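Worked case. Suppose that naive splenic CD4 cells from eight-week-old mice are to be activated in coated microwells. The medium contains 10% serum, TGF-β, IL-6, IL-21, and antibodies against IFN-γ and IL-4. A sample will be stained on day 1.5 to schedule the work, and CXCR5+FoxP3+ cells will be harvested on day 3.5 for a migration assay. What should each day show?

Begin by observing that the cells receive competing instructions while their identity is still forming. Under such conditions they may briefly display two programmes before one displaces the other. An early sample then records a passing overlap and is a poor forecast of the harvest.

In this culture TGF-β induces FoxP3, while IL-6 and IL-21, included to promote CXCR5, work against it. The timing has to be known from experience: something like a third of the cells are double-positive on day 1.5, but almost no FoxP3+ cells remain on day 3.5. The investigator would be encouraged by the first stain, prepare the assay, and have next to nothing to put in it. Tolerance of these cytokines by Tregs from immunised mice offers no reassurance for cells that began as naive.

The correction is to omit both interleukins, because TGF-β is sufficient to induce CXCR5 as well as FoxP3. Seed 4×10⁴ cells per 200 µL with TGF-β already present, starting at 5 ng/mL, and each blocking antibody at 10 µg/mL. Neither supply IL-2 nor block it. This culture looks less promising early, with mostly FoxP3 single-positives and only about a tenth double-positive on day 1.5. Leave it in the same wells and harvest on day 3.5, when roughly 40% or more should carry both markers.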